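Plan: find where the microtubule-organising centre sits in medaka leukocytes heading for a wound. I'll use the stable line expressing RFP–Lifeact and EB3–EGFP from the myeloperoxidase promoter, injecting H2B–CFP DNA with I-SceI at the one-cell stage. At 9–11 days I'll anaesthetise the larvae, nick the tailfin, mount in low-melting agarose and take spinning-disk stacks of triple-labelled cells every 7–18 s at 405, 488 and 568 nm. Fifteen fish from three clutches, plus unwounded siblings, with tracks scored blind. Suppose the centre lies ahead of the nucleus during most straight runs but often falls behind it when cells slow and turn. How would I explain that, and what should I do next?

The best reading is that the centre's position depends on the phase of migration: it usually leads the nucleus during persistent movement, and that arrangement relaxes as the cell changes direction. A likely explanation is that actin protrusion establishes a new front first, after which the nucleus and centre rearrange. Rear contraction could also push the nucleus past the centre. The association alone would not show that the centre steers the cell.

Could 405 nm illumination be damaging cells, making them stall and lose polarity? Damage should accumulate, giving progressively slower, rounder cells as the recording continues. If the same cells resume straight runs with the centre ahead again, damage is a poor explanation, and the planned tracks will show that directly. Mosaic H2B–CFP expression mainly limits how many cells can be scored, since each supplies its own comparison between runs and turns.

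Next, align the tracks on turn onset and plot speed, Lifeact distribution and the three-dimensional nucleus-to-centre vector. Define the front by the leading protrusion, because displacement gives a poor direction in nearly stationary cells. Ask which changes first, and whether the nucleus or the centre does the moving. Summarise by fish, and compare with motile cells in unwounded siblings to see whether the pattern is specific to wounds. Then test the mechanism with low-dose nocodazole and, separately, a Rho kinase inhibitor, measuring positioning, turning and persistence against vehicle controls.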